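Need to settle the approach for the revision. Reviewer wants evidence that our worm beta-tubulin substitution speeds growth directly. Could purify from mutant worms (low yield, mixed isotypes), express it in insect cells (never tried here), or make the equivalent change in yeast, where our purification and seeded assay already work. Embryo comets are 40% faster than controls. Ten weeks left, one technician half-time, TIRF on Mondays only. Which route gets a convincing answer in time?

I'd make the change in yeast, provided the residue and its surroundings are conserved, so check the alignment today. The reviewer's question is whether the substitution speeds growth without other cellular factors, and purified tubulin differing at one residue tests that. It is also the only route where both purification and assay already work, which matters with about 25 technician days and ten Mondays.

Allow weeks 1 to 3 for making and verifying the strain, and weeks 4 and 5 for purifying mutant and wild type side by side, ideally two preparations each. Use those early Mondays to check seeds, surfaces and analysis with existing wild type. Collect data in weeks 6 to 8, running both proteins each day at four or five concentrations, and keep weeks 9 and 10 for a repeat and writing. In the first session, dilute the mutant to well below the wild-type range, in case it nucleates too readily to measure there. Compare the slopes of growth rate against concentration, which works even if the usable ranges don't overlap. If no concentration works, a less certain fallback is a 1:1 blend with wild type, compared with pure wild type at the same totals, chosen so that the wild-type half alone cannot grow.

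Send the editor the plan now, since the main risk is an objection to the species. In the revision, present yeast as the test of an intrinsic effect and the comets as evidence of relevance in the worm. The effect needn't be 40% to be convincing. A null result would be ambiguous, because the effect could depend on the worm tubulin background or on regulators, and you would then need to soften the claim.

Insect cells become the better choice if the site isn't conserved or the editor insists on worm protein. In that case, ask for an extension and find a lab already making recombinant tubulin, because setting it up could consume all ten weeks. Purifying from worms comes last, as low yield limits the titration, while the other isotypes dilute the effect and could differ in proportion between strains, leaving the reviewer's question open.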